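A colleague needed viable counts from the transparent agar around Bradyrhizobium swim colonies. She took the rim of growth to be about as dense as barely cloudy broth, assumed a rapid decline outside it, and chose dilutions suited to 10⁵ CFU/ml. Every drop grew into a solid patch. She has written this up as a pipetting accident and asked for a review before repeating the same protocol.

The overgrowth is probably real. Around this organism, transparent soft agar can carry about 10⁷ CFU/ml at 4 mm from the rim, and about 10⁸ where colonies face each other. Her calculation can fall short 100-fold because the rim may be denser than broth suggests and motile cells appear to travel beyond it. She should repeat with 20 µl drops at total dilutions of 10⁻² through 10⁻⁶, expecting around 20 colonies at 10⁻⁴ for the outer sample. Before blaming carryover, she should examine that agar microscopically using fluorescently tagged cells.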